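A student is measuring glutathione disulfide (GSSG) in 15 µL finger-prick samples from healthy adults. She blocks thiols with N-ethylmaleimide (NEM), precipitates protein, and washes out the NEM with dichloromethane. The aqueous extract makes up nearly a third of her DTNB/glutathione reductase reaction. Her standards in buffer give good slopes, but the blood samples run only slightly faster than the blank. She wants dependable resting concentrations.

Dichloromethane-washed extracts slow the reductase, probably because some solvent stays dissolved in them.

**How wrong are her values?** With this much extract, expect about half the rate, so buffer standards make samples read roughly twofold low.

**Would extracting the standards solve it?** That removes the bias but leaves the signal weak. Chloroform or ethyl acetate would weaken it further.

**What should she change?** She should wash samples and standards three times with five volumes of 1-octanol, discarding the upper layer each time. Octanol barely dissolves in water and preserves about 95% of the rate without evaporation.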